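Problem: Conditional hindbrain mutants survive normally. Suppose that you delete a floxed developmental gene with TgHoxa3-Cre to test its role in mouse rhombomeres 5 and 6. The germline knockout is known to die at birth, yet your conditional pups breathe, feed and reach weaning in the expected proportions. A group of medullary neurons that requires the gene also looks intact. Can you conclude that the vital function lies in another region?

Most people would confirm deletion in a piece of hindbrain and then move on to a driver for another region. That test shows that Cre worked somewhere, but it does not show that Cre reached every relevant cell.

At E11.5, TgHoxa3-Cre recombines only part of r6, and MafB-Cre recombines all of it. The choice of driver can decide survival. With a conditional Lbx1 frameshift, TgHoxa3-Cre spares the dB2 neurons beside the nucleus ambiguus and pups live. MafB-Cre leaves no recognizable group there, and pups die within about two hours, probably from losing caudal dB2 neurons. Check for a similar gap with your gene before expanding the colony.

1. Cross each driver separately to the same nuclear reporter.
2. Collect embryos when your neurons are specified, which is E11.5 for dB2 cells. Use Hoxb4 staining to see whether recombination reaches the r6/r7 boundary.
3. Score the labeled fraction of your neurons in each animal, including the group that looks intact.
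4. Make mutants with MafB-Cre, and confirm that your own floxed allele recombines throughout r5 and r6.
5. Attend the births and examine breathing immediately. Genotype dead pups too, since a check the next morning can miss them.
6. Compare the neuronal group between the two kinds of mutant and their control littermates.

If only MafB-Cre labels and removes the group, test for r7 recombination and late Cre expression. If both are absent, assign the group to caudal r6. If either is present, leave its segment unassigned.

If MafB-Cre mutants also thrive despite verified deletion throughout both segments, conclude that the gene is dispensable there for newborn survival. If you can obtain only TgHoxa3-Cre, report normal survival with caudal r6 untested, and keep r5/r6 among the candidates.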